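Does a glowing cell prove that a gene has been corrected? When the fluorescent reporter has its own promoter, it can shine while the inserted gene yields almost no protein, possibly because that promoter suppresses the native one. The signal certifies arrival, whereas the conclusion concerns something further along.

**Worked case**

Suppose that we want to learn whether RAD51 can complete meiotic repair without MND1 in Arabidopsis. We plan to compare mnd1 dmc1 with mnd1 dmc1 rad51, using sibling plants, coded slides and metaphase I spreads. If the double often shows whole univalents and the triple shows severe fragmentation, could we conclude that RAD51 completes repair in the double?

This argument likewise substitutes a visible sign for completion, and so will count partial successes as full ones. The univalent is our reporter, and continuous DNA is our protein. A broken chromatid can look whole, probably because it adheres to its sister. The comparison would show that the improvement needs RAD51, but would exaggerate what RAD51 achieves. A reporter can be redesigned, whereas here we must change when we look.

Completion has to be judged after sisters separate. Grade about 50 or more anaphase II to early telophase II cells per genotype, including wild type and both singles, and compare seeds per silique with dmc1. In mnd1 dmc1, expect nearly all these cells to be fragmented and seed set to fall below that of dmc1. Report a milder phenotype with repair still defective.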